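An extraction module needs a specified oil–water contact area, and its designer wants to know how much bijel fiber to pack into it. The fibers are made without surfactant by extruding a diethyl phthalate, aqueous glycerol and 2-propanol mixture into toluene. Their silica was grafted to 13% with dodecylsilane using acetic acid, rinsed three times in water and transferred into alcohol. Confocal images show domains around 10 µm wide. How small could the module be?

For fixed network geometry, area per volume equals c/d, where d is domain width and c is a shape factor. An area A therefore requires fiber volume V = Ad/c, so we must ask what set d.

Start with the catalyst. For a weak acid at concentration C, [H⁺] ≈ √(KₐC), so tenfold dilution raises pH by only half a unit. Three rinses leave the dispersion near pH 3, where few silanols are ionized. That history affects charge in the alcohol too.

The next link is empirical, and its mechanism is unproven. Electrostatic barriers suggest that weakly charged particles should adsorb faster and jam finer domains, while contact angles suggest little difference. Yet particles brought to pH 7–8 give domains roughly tenfold finer.

It follows that the particles should be corrected before the module is sized. Titrate the rinsed aqueous dispersion to pH 8 with 0.1 M NaOH, avoiding overshoot, then centrifuge and redisperse twice in 2-propanol. Recast, measure d across the whole radius and recalculate V. Expect to need about a tenth as much fiber for the same geometric area.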